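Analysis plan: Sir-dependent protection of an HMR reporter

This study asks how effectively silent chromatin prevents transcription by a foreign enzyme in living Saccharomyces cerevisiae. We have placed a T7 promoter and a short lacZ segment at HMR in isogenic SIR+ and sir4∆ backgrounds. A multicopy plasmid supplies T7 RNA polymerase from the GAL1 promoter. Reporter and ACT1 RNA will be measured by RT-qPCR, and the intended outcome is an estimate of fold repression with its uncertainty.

The primary comparison will be made shortly after induction. Silent chromatin initially blocks T7 polymerase strongly but leaks as exposure continues, so cultures maintained in galactose could understate repression by well over tenfold. Escape through brief openings during replication is a possible but unproven explanation.

1. Strains will encounter no galactose before induction, even on plates. Three independent starters per strain will grow overnight at 30°C in selective synthetic medium with 2% raffinose, since glucose would slow induction.
2. We will dilute to OD600 0.15 in raffinose medium, grow to 0.7, withdraw an uninduced sample, and add prewarmed 20% galactose to a final 2%.
3. We will harvest at 0.5, 1, 2, 4 and 8 hours, keeping OD600 at 0.7–0.8 with warm galactose medium. Separate RNA and protein pellets will be snap-frozen and stored at −80°C.
4. Two hours is the provisional primary endpoint. Because support for this timing is limited to one locus and expression design, a pilot must confirm strong sir4∆ signal with SIR+ near baseline. We will then fix the endpoint.
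5. Total RNA will be reverse-transcribed with random primers, because T7 products may lack poly(A) tails. Reporter protein is not a usable readout.
6. Immunoblots at every time will test for equal polymerase levels. Strains without polymerase will measure background transcription from derepressed HMR.
7. Fold repression at each time will equal (lacZ/ACT1 in sir4∆) divided by (lacZ/ACT1 in SIR+). Confidence intervals will be calculated on the log scale from independent cultures.
8. Serial dilutions of sir4∆ RNA will define the detection limit. SIR+ values below it will yield lower bounds on repression.

Every ratio will be reported with its induction time. Late samples will describe escape and will not be averaged into the primary estimate. We will draw no conclusion about whether inhibition occurs before or after polymerase binding.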